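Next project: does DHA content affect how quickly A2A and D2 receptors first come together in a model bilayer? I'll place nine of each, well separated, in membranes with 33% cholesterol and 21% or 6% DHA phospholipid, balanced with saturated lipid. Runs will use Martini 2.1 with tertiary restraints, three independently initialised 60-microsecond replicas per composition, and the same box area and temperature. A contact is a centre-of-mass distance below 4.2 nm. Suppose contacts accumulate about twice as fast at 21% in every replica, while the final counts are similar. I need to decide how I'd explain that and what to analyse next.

Let's list what differs between our two boxes. Receptor number, area and temperature match, so the starting search distances are comparable. But lowering DHA also adds saturated lipid, which packs tightly with 33% cholesterol. Our 6% membrane should therefore be more ordered and viscous, while the 21% membrane may also concentrate receptors in DHA-rich regions. Either could plausibly give a twofold effect. Both are real consequences of the lipid swap, though neither requires specific DHA binding.

Now we should ask whether Martini's excessive protein attraction cancels. It needn't cancel exactly, because receptors must displace different lipids to touch. To create our result, though, it would have to roughly double the capture rate in one membrane relative to the other. The protein parameters are identical, the attraction is short-ranged, and well-separated receptors must first diffuse together. Strong stickiness tends to make arrival the limiting step in both membranes, so it is an unlikely source of the speed difference.

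Where stickiness does matter is the endpoint. If contacts rarely break, both systems use up their free receptors and reach similar counts whatever their true affinities. We therefore can't read those counts as equal equilibrium stability.

We can explain the result as DHA-rich membranes speeding up receptor encounters in this model, most likely through greater mobility, possibly helped by local concentration. Next we should measure translational and rotational diffusion of monomers before contact, removing membrane drift, and see whether rescaling time by the translational diffusion ratio superimposes the contact curves. If it does, mobility is sufficient. If a gap remains, we examine lipid segregation, DHA enrichment around receptors and the fraction of approaches that become lasting contacts. We should also separate A2A–D2 pairs from homomers and check contact lifetimes, while treating the twofold ratio as more transferable than the absolute times.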